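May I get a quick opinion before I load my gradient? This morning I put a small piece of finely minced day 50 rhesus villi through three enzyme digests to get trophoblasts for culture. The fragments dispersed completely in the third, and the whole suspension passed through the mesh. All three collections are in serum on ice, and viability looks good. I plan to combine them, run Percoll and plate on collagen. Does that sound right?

Yes, go ahead. Stopping after three digests is costly when mild trypsin leaves villous fragments behind, because those fragments can release most of the useful trophoblasts in later rounds. Your tissue has dispersed completely, so the cells are already in your tubes and there is nothing left to digest. Combine them, run the gradient, wash the interface cells and plate them. At 24 hours, make the routine purity check by counting cytokeratin 7-positive, vimentin-negative cells as a percentage of all nuclei, aiming for at least 90%.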